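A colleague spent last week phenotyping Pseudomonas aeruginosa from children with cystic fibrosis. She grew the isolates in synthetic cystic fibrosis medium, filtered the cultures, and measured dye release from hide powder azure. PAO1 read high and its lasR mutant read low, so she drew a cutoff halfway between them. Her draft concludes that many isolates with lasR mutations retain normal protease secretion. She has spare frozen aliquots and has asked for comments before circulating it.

A lasR mutant can lose most of its ability to degrade casein and elastin while still digesting hide powder normally. Whether hide reveals the loss depends on the strain, so her PAO1 controls do not validate it for these isolates. Some of her normal secretors may be deficient, and the calls should be remade on casein and elastin.

She should thaw replicate aliquots once and dilute them with medium to the same harvest OD600 equivalent. The controls should be sterile medium, filtrate held at 95°C for 10 minutes, and matched parents and lasR mutants, with clinical backgrounds if she can get them.

Casein reports on several LasR-regulated enzymes. She should pipette 30 µL of filtrate onto a 6 mm paper disk on skim milk agar, incubate for 16 hours at 37°C, and subtract 6 mm from the clearing diameter.

Elastin mainly reports on LasB. She should add 100 µL of the same filtrate to 10 mg of Elastin-Congo Red in 900 µL of 100 mM Tris with 1 mM CaCl₂ at pH 7.5. After 6–18 hours of shaking at 37°C, she should centrifuge and record blank-corrected A495.

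Both assays need a wild-type dilution series to establish the usable range and relative activity, particularly as zone size is not proportional to enzyme concentration. There is no universal cutoff, so she should set each one in the gap between control groups, allowing for scatter and keeping isolate genotypes hidden.

An isolate is intact if it retains both activities. If both are low, it is reduced, however high its original hide reading. Borderline and split results need repeating, with persistent splits listed by substrate.

Where genotype still disagrees, metallic colony sheen and low 3-oxo-C12-homoserine lactone would support LasR deficiency. Confirmed exceptions belong in her report, because alleles and regulons vary.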